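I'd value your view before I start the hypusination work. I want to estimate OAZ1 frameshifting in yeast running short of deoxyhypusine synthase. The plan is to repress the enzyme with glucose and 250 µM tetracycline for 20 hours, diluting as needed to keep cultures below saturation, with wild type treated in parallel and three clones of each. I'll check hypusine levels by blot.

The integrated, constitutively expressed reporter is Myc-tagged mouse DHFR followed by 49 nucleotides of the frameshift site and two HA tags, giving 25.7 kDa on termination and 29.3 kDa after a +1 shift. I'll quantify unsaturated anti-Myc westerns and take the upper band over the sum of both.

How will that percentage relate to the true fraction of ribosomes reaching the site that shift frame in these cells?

I start from what a two-band ratio relies on in healthy cells: both products must be completed, survive and be detected about equally. Here they share one Myc tag and the DHFR body and differ by only 3.6 kDa, so detection and transfer should match, and I see no strong reason for different stability. Changes in mRNA abundance or initiation cancel.

Does equal completion survive hypusine depletion? Shifted ribosomes must translate roughly 30 extra codons, including prolines in the HA tags, where eIF5A shortage could cause pauses. But a pause only delays the product. To turn a true 20% into about 11%, half the shifted ribosomes would have to abandon that short stretch for good. That seems unlikely without a polyproline run, and losses in the shared DHFR region affect both bands alike. Slower termination at the shift site could change frameshifting itself, but that is part of what you want to measure.

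Could older protein mask the change? Twenty hours of growth with dilution should remove most of it, although the ratio will lag somewhat if growth slows sharply.

I expect your percentage to approximate the true fraction shifting at this 49-nucleotide site, in both depleted and wild-type cells, without a large systematic bias.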